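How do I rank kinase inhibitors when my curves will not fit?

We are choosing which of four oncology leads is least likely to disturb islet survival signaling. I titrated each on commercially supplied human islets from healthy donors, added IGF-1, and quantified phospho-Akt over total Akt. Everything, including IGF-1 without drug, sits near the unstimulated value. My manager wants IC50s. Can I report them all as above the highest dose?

No, because you had no response to inhibit, and even a potent Akt blocker could look harmless. Human islets commonly arrive resistant to IGF-1. One reason is continuous mTOR/S6K1 feedback at the IRS proteins, which extra growth factor is unlikely to bypass.

Restore the response first. Incubate recovered islets, 150 per mL of serum-containing medium, with 100 ng/mL IGF-1 and MSDC-0160 for 90 minutes at 37°C. This sensitizer turns mTOR down. Compare 10, 20 and 50 µM against vehicle and each agent separately, and take the lowest that clearly lifts Thr308 and Ser473. Normalized phospho-S6 should decrease, and LY294002 pretreatment should erase the Akt increase. Not every lab sees the same behavior, so establish this in your own donors first.

Now titrate your leads against the combination. With R as phospho-Akt/total Akt, calculate within each donor:

Percent inhibition = 100 × (R of combination − R of combination with lead) ÷ (R of combination − R of vehicle).

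Fit your IC50s to those values, and state that the ranking applies to sensitized islets.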